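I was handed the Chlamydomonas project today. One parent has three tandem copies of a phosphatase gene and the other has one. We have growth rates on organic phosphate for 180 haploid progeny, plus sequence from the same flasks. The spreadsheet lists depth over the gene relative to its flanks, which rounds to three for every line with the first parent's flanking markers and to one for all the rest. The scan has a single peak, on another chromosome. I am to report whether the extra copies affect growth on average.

My first question is whether a marker beside this gene tells me how many copies a line has. It would fail to do so if the array had shrunk or grown in the progeny, because lines with the same flanks would then carry different doses. Losses would pull the two marker classes together and could bury a real effect.

The depth column settles that. Carriers have three copies and the others have one, measured in the flasks that gave the growth rates. The classes differ by two copies, just as the parents do, so the marker retains the whole contrast. The ordinary scan is the right test.

I will fit growth against the marker nearest the phosphatase gene, with the main peak as a covariate, and report the difference between classes with its confidence interval. A missing peak does not by itself show that the effect is small, so I will compare that interval with the smallest growth difference we care about. If it excludes a difference that large, I will write that the extra copies have little average effect in this medium.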